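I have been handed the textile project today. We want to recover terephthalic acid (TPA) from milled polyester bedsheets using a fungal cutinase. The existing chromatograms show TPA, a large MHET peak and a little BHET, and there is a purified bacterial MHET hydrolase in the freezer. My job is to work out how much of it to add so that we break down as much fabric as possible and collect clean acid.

I should choose the dose from full time courses, judged at the hour we will actually harvest. A free helper enzyme can hinder PET breakdown from the outset, even in small amounts, whereas clearing MHET helps only once enough would have built up to inhibit the cutinase. Conversion could thus drop with every addition at 24 hours and favor a middle dose only around 48. One endpoint would hide that reversal.

First, I will fix the cutinase and use our intended fabric loading, with helper-to-cutinase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. I will draw samples at 12, 24, 36 and 48 hours, carrying on if the gaps are still closing.

Next, I will sum the moles of TPA, MHET and BHET. Multiplying by 192.2 g/mol and dividing by the fabric's initial PET mass gives conversion. Purity is TPA's fraction of the sum, and TPA yield is conversion times purity. A cleaner chromatogram could still mean less fabric digested.

Then I will divide each conversion by its helper-free counterpart from the same hour, reading anything below one as net interference. The best dose at harvest gets confirmed in an independent series.

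Two controls will help explain the curves. A catalytically inactive helper tests for interference without MHET removal. Spiking helper-free digests with realistic MHET levels, then subtracting the spike from the products, shows how much inhibition there is to relieve.

If we need speed early, I can screen fusions against equimolar cutinase, varying domain order and linker and favoring models with an open substrate cleft. An N-terminal helper with a flexible linker of 20–36 residues is a reasonable start. Many fusions will not win, and unstable ones can fade, so these need time courses too.

Findings vary among labs, and our enzymes and fibers may behave differently. My own curves must establish whether and when a crossover occurs.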